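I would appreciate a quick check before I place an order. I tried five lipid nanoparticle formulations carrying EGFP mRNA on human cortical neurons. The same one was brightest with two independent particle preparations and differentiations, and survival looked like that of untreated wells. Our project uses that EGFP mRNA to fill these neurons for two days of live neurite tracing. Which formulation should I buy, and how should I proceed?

Buy the brightest one. A fluorescence ranking can mislead when the particles will later carry something different, such as Cas9 mRNA with a guide, because the order of formulations can change with cargo. Your tracing experiment uses the very transcript you screened, in the same neurons, so brightness measures exactly what you need. You have also reproduced the ranking and checked survival. Keep the dose and preparation conditions from your screen, set the exposure so that thin neurites are visible, and begin imaging. No further formulation comparison is needed.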